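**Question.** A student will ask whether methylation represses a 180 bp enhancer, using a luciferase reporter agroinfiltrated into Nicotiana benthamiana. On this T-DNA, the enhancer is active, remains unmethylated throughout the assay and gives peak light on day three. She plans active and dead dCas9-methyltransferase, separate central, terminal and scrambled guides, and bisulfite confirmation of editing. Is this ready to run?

**Model answer.** She is adding something that the host can make, which risks a control that is already treated. Immune cells fed one of their own proteins, for instance, may provoke little extra T cell response, probably because they already display its fragments. A leaf may similarly methylate a reporter first, so that only a demethylase such as TET1 reveals a dependence.

That requires the host to methylate this particular enhancer, however, and it remains unmethylated. The methyltransferase has room to act, while TET1 would have nothing to remove. She should proceed, comparing treatments within leaves and reading dimming specific to the targeted, active enzyme as repression.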